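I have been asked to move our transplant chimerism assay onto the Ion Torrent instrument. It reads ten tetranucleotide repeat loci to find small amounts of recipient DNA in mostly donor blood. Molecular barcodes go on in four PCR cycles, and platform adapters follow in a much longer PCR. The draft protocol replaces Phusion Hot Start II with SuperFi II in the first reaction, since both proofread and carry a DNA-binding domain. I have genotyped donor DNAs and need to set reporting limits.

My limits depend on stutter, because a donor allele that loses one repeat can look like recipient DNA. Stutter comes from slippage, and the enzymes' shared features do not tell me how often each slips. I should provisionally expect SuperFi II to double it.

Can four cycles matter that much? They can influence even raw stutter more than the adapter enzyme does. Consensus should cut stutter roughly threefold, but early slips can take over barcode families, so the relative gap will remain.

I will barcode the same donor DNAs with each enzyme, holding the adapter enzyme fixed, and first check the fraction of reads assigned to the loci. At each locus I will divide reads one repeat short, reads one repeat long and other errors separately by all assigned reads. Then I will repeat that after consensus, requiring three reads per family.

The doubling rests on limited evidence and may vary with lot or cycling, so my own measurements will set the limits. Until then, Phusion stays in the protocol.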